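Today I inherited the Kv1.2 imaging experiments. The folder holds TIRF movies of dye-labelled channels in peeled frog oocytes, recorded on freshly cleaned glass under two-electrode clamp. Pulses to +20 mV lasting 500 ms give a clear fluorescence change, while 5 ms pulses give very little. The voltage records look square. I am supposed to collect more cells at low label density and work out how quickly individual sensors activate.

Before trusting those short pulses, I need to know what voltage the bottom membrane actually saw. Sealed onto glass, it may need ten milliseconds or longer to charge, however square the electrode trace looks. More cells would only repeat that error.

Would BSA help? It would reduce adhesion, but I need tens of nanometres of conducting saline under the cell, still inside the evanescent field. That calls for a swollen polymer layer. I would have dismissed polyethylenimine as sticky, yet the long-chain form works as a cushion.

So I will nitrogen-dry a piranha-cleaned, water-stored slip, attach a silicone well and add 750 kDa polyethylenimine, about 8.6 mg/mL in saline at pH 7.4. After 30 minutes I will rinse it generously and keep it wet for the oocyte.

I cannot assume submillisecond control. My di-8-ANEPPS traces, taken with bare glass as a reference, must show charging several times quicker than activation, or I will rework the coating. Single molecules must also stay detectable, with averages that match cut-open fluorescence.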